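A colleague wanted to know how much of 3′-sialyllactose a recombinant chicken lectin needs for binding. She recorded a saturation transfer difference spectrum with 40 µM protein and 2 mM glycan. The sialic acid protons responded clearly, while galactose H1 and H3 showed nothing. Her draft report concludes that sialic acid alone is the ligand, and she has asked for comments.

The spectrum cannot support that conclusion yet. Galactose can be silent even at H3, the linkage position, while supplying roughly a third of the interface, because hydroxyl contacts are not directly seen in D2O and other contacting protons overlap. How often this happens is unknown. She should test 2-O-methyl-α-Neu5Ac and 6′-sialyllactose alongside the parent under matched conditions. If all three bind, sialic acid suffices. If only the parent binds, galactose and its linkage probably matter, and she should report the others as showing no detectable binding at 2 mM.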